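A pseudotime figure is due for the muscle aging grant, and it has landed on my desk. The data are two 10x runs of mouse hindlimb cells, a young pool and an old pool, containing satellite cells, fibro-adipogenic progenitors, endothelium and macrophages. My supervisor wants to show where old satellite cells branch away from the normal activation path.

The trajectory will inherit whatever shapes my PCA and subclusters. With one library per age, a few genes raised throughout the old library could draw a branch by themselves. Cmss1 and Cdk8 can behave this way, and my habitual mitochondrial, ribosomal and dissociation filters would let both through.

The other lineages give me a test. Before extracting satellite cells, I'll contrast old with young inside each of the four populations and intersect the genes with an absolute log2 fold change above 1 and matching sign. Aging really can affect everything, so an interferon program would stay. Isolated, unconnected hits go on the exclusion list with Cmss1, Cdk8, Gm42418 and Malat1.

I'll strike that list from the variable features, leave the counts alone, and rebuild the PCA, subclusters and trajectory. These genes are suspects on observational grounds only, so I'll build an unfiltered version too and compare loadings. A branch earns its place in the figure if it survives exclusion with coherent markers. The legend must still say that age and batch are confounded until we have replicate libraries.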